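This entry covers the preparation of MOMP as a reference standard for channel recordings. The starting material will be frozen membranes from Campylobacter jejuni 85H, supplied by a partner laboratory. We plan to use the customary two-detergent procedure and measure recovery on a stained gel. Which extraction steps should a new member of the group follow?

MOMP expressed in E. coli stays insoluble after sarkosyl and needs direct extraction from total membranes. These membranes come from C. jejuni itself, where the two-step procedure works.

1. Treat them with 0.1% sarkosyl for 30 minutes to dissolve the inner membrane.
2. Ultracentrifuge and retain the pellet, because it holds the outer membrane.
3. Extract that pellet with 1% octyl-POE, which solubilises native MOMP after this treatment.
4. Ultracentrifuge again to remove insoluble material, and take the supernatant forward for purification.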